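Living material brings its past into an assay, however uniform the assay is. My reading offers purified rat insulin-producing cells as an example. They divide when given a glucocorticoid early in serum-free culture, but not when first dosed on day six. The cause is unknown, and viability gives no warning.

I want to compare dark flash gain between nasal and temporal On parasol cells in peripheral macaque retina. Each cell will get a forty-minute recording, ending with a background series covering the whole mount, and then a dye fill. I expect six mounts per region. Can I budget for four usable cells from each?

Successive samples would share one preparation, so later ones would inherit states left by earlier tests. A cell's place in my queue is like culture age at first dose, and a healthy appearance won't expose the difference.

Here, though, the response may grow. Dark gain is nonlinear and slightly below its peak, and light appears to weaken the suppression behind this, even with negligible bleaching. Later cells could read high, and unequal yields could create a regional difference.

I'll budget one dark-gain cell per mount and cut more, smaller pieces. Each will give all its dark responses, at several flash strengths, before any background. To follow drift, I'll use fixed flashes near 0.05 isomerizations per rod per second, immediately after the dark block and after every test background.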